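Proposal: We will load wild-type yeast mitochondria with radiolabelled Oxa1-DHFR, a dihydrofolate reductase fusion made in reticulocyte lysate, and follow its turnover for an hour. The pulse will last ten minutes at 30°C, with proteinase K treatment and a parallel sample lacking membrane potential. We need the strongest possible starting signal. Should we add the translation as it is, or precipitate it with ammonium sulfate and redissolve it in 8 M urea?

Review: Folded DHFR can resist protease and pass for imported protein, but your de-energised sample will reveal that. My concern is that the second option takes a protein out of a complex mixture and then relies on its behaviour.

A treatment harsh enough to do its job often removes loosely attached material too. In staining cultured Toxoplasma cysts, detergent meant to admit antibodies can wash a protein off the cyst's edge, so that it seems to have moved inward.

Here the job is unfolding DHFR, and the vulnerable material is whatever the presequence has collected from the lysate. Oxa1's long, strong presequence binds TOMM34, a co-chaperone that limits aggregation and assists import. Losing such helpers would weaken the very signal you want to maximise.

Precipitation followed by urea does lower Oxa1-DHFR import, probably for this reason, so take the first option. Keep the precursor in undiluted lysate. Prewarm about 50 µg of mitochondria per sample for ten minutes at 30°C with 2 mM ATP and 2 mM NADH, add the lysate last and mix immediately. Start at 1% by volume and titrate lysate and mitochondria until the protected signal plateaus. Reserve urea for substrates shown to benefit.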